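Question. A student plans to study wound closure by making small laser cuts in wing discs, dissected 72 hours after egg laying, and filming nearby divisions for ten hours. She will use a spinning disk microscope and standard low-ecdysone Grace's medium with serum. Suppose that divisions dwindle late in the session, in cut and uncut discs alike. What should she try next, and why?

Model answer. A decline shared by the controls points towards their common surroundings, here a long stay in a medium designed for more mature tissue. When an explant falters, it is tempting to ask what it lacks. But an animal also disposes of substances that hold growth back, and a dish may not do that job.

For these young discs, the trouble is probably extracellular adenosine, which can inhibit division and is broken down in the larva. With proliferation suppressed throughout the tissue, she could miss a response to wounding and wrongly decide that repair involves little division.

She should try adenosine deaminase at about 8.3 ng/ml before adding insulin or other hormones. Methoprene, a juvenile hormone analogue, might seem apt for young tissue, but reportedly doesn't help. Since the enzyme's benefit rests on qualitative experience, she should split uncut siblings between enzyme and vehicle from dissection, include unimaged discs to detect phototoxicity, and score late mitoses and volume growth. If the enzyme sustains both, she should repeat the wounding experiment with it in every dish.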